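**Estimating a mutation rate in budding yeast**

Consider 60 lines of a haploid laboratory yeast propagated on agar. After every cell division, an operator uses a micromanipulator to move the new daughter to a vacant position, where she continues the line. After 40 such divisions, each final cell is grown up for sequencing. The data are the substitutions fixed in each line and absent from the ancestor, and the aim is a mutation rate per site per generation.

Before calculating, ask how each founder was obtained. When a line passes through full colonies, many generations separate the bottlenecks, and the cells come to occupy a growing rim and a starved interior. Repeated sampling of one region then acts as selection, with center picking tending to give slower, more stress-tolerant lines. Such designs call for suspending and mixing the entire colony at each transfer.

In this design, a single cell is isolated at every division. No rim or interior ever develops between bottlenecks, so resuspension has no role and the standard calculation applies.

Add up the substitutions across lines to obtain m. With L lines, G generations and S reliably callable sites per genome, the rate is μ = m/(LGS), here m/(2,400 × S). The generations were observed directly and need no estimate from colony size. Attach a Poisson confidence interval to m and divide its limits by the same denominator. Expect a wide interval, because so few divisions yield few mutations. As in any such experiment, lethal mutations go uncounted.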